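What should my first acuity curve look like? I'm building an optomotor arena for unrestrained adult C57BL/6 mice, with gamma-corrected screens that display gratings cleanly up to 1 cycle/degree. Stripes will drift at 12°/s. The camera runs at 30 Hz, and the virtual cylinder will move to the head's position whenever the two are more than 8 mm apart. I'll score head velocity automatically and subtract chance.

Best answer: People usually suspect that home-built screens will blur the finest stripes, but yours reach well beyond this strain's optomotor limit. The part I'd examine is the rule by which the animal's own motion produces a sudden change in its surroundings. Any device that compensates in a way its subject notices risks provoking more motion, which it then compensates for, round and round.

Your cylinder will wait and then leap at least 8 mm, instantly enlarging the stripes on one side. Fast shifts can make a mouse start, probably because they look like looming. If that start carries its head another 8 mm, it gets another leap.

Healthy mice should peak near 0.2 cycles/degree and fall to half-maximum near 0.4. Yours may show agitated spells, weaker following and a lower threshold, which you could mistake for bad eyes. This loop has only been described qualitatively, so the size of any shortfall is unknown.

Before collecting a curve, replace the dead zone with an intentionally slow glide. Set the centre to the average of the last 20 head positions, about 0.7 seconds, and keep that filter away from stripe rotation and the angles you score. Put real mice in, and plot head and centre positions together. Wherever shifts and jerks trigger each other in runs, add a few frames and try again. Once the runs are gone, keep that window for every animal.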